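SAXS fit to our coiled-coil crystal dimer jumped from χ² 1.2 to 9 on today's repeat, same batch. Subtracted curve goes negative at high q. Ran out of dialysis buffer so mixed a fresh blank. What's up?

The fresh blank is almost certainly the problem. At high q, protein contributes only a tiny fraction of the total scattering, so slightly more salt or glycerol in the blank is enough to cause oversubtraction. That drives the curve negative and can easily take χ² from 1.2 to 9. A change in the dimer's structure wouldn't produce systematically negative intensity.

To check, scale and overlay the two subtracted curves. A mismatch should leave low q and Rg nearly unchanged, with a roughly constant offset that becomes obvious at high q. Then refit with constant subtraction enabled in CRYSOL, or the offset option in FoXS. If χ² falls back towards 1.2, that supports a background error.

For a clean repeat, you have three good options:

- Redialyse the remaining protein overnight and use that dialysate for the blank and all dilutions. This is what I'd do.
- If you are still at the instrument, exchange the protein into the fresh buffer using a thoroughly equilibrated desalting spin column. Two passes give a closer match. Filtrate from the sample also makes a reasonable blank, provided you rinse the concentrator well to remove glycerol from the membrane.
- Use SEC-SAXS if available, since it supplies a matched blank and separates out aggregates.

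If a properly matched blank still gives negative values, compare buffer shots taken before and after the sample, and ask the beamline scientist to check transmission normalisation, bubbles and capillary fouling. If you also see a low-q upturn or a clearly larger Rg, there may be some aggregation on top of the mismatch, so spin the sample hard for ten minutes and compare early and late frames for radiation damage.

Your original fit still stands, and I'd report that dataset or a matched repeat rather than rescaling today's blank until it fits. Next time, save 50 mL of the final dialysate, tightly capped and stored alongside the protein.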